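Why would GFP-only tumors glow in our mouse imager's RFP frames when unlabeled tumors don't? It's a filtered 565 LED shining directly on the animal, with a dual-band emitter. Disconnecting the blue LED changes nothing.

Most likely, violet light from your 565 LED is exciting GFP, and the dual-band emitter is passing the green fluorescence to the camera. These LEDs usually pump a broad phosphor with a chip emitting near 425 nm. That peak can leak through even a narrow excitation filter, since bandpasses block only over a limited range, and direct illumination has no dichroic to remove it. A monochrome camera counts the resulting green light as RFP. Your controls fit this: disconnecting the blue LED rules out switching overlap, and dark unlabeled tumors argue against autofluorescence.

Add a 450 nm longpass to the LED, keeping its exciter, and image a GFP-only tumor with and without it. A drop beyond ordinary transmission loss confirms the leak, in which case leave it installed.

If glow remains, check the excitation filter's part number. If it is dual-band, it passes blue light by design. If it is single-band, suspect the geometry, because interference filters shift toward shorter wavelengths for oblique rays, and an uncollimated LED supplies plenty of those. Light may also be escaping around the filter's edge, or its blue blocking may be too weak for a bright tumor.

Another quick test is to image a GFP-only tumor with a red-only emission filter added, such as a bandpass covering roughly 600 to 660 nm. If the glow largely disappears, it was green emission, and using that filter for RFP frames is also a fix. If you need to keep the dual-band emitter alone, give the LED a well-blocked single-band exciter that fits between the emitter's windows, collimate the light before it, and seal the edges. Adding a colored glass longpass of about 530 to 550 nm on the LED helps because it absorbs violet and blue at any angle.

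If the glow survives these changes, it is really red emission. Image the cultured cells to check for a second reporter or a mixed line, and compare tumors of similar size, since necrosis and scabs can fluoresce red.

Confirm the fix with GFP-only, RFP-only and unlabeled tumors at identical settings, and repeat affected imaging where possible. Otherwise, measure the background-subtracted ratio of red to green in GFP-only tumors with the original optics and subtract that fraction of the green image, treating faint residual signals cautiously.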